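**Timing IFNγ treatment after organoid passaging**

In mechanically passaged intestinal organoids, an otherwise tolerated dose of IFNγ can reduce establishment when added within five minutes of passaging. Putting it in the first medium therefore risks a loss of organoids that is easily misread as growth inhibition.

Fresh injury may briefly make stem cells vulnerable. Alternatively, more cytokine may reach the cells before the fragments reseal or the matrix sets.

Seed in normal growth medium and wait 90 minutes before adding 0.25 ng/mL IFNγ. In mouse small-intestinal organoids, this avoids the drop in viable organoid counts on day 6. The cost is that you miss early effects: 10 ng/mL IL-10 improves establishment when given immediately, but not after the wait. Adding IL-10 is no substitute for waiting, because it does not prevent immediate IFNγ toxicity.

In any culture, dosing at seeding mixes effects on establishment with effects on later growth. However, neither this sensitivity nor the 90-minute interval should be assumed for another species or dissociation method. In a similar system, default to a fixed delay, such as 24 hours, since waiting costs little. Dose still matters: 5 ng/mL IFNγ can be toxic to human colon organoids even when dosing is delayed.

If your conclusion hangs on timing, split one passage into triplicate wells receiving IFNγ or vehicle, either within five minutes or after 90 minutes. Count viable organoids per seeded fragment on day 6. If only immediate dosing causes loss, keep the delay. If both timings do, try a 24-hour wait and a lower dose.

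One workable schedule is to add cytokines 24 hours after seeding and remove them four days later. Measure area on day 6, passage on day 7, and count three days afterward. Five days of IFNγ can reduce the proportion of Lgr5-positive stem cells in the mouse cultures, and four days is not established as safe, so measure stem cells if they matter to your question. To prevent the decline, add 10 ng/mL IL-10 alongside the IFNγ, with single-cytokine controls. With 0.25 ng/mL IFNγ, the combination also raises counts after passage. However, IL-10 dampens IFNγ-driven cell cycling, and the result no longer reflects IFNγ alone.

Established organoids dosed by a simple medium change need no wait. For freshly passaged fragments, dose immediately if you are studying establishment or acute injury. If you are studying later growth, wait at least 90 minutes for mechanically passaged mouse small-intestinal organoids, and default to 24 hours in similar systems.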